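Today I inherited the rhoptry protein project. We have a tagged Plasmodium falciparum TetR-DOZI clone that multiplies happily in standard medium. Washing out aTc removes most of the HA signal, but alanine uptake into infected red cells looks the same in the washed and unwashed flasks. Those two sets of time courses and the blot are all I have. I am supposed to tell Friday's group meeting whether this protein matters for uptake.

Equal uptake could mean that both flasks are defective. The tag or incomplete rescue by aTc might already limit transport without slowing growth, and dividing one arm by the other would cancel that loss. I need the unmodified parent, stage-matched, with and without aTc. I will measure initial uptake per infected cell and divide each clone arm by the corresponding parental value. If both fall equally short, I will report an impaired line with no detectable further effect of depletion. Until then, I cannot claim that normal amounts of this protein are unnecessary.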